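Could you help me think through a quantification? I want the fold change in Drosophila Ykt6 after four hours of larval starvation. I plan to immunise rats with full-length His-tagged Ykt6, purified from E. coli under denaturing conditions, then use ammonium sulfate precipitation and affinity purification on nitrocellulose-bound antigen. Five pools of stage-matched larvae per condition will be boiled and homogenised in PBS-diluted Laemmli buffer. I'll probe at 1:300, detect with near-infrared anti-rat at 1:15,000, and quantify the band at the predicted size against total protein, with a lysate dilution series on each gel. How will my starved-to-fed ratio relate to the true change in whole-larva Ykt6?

An unrelated protein recognised by the antibody would add signal to both conditions and, if unchanged, pull the ratio towards one. If it supplied half the fed signal, a true doubling would read as 1.5-fold. It would, however, have to be recognised by affinity-purified antibodies and also migrate with Ykt6 near 23 kDa, which is unlikely. Antibodies raised against denatured antigen suit a western blot, and loss of the band after ykt6 knockdown would confirm its identity.

The denominator also differs between conditions, because fed larvae contain food and keep growing while starved larvae consume reserves. Gut contents probably supply only a few percent of total protein, as a rough estimate, and four hours should change protein per animal modestly. This matters mainly if a small change is being expressed per larva. Boiling in SDS recovers both cytosolic and membrane-bound Ykt6, so redistribution should not affect recovery.

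The measured ratio should therefore track the true fold change in whole-larva Ykt6 per unit of total protein, provided both signals fall within the linear range of the dilution series. Roughly 10 to 20% uncertainty is realistic, with no large bias expected in either direction.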